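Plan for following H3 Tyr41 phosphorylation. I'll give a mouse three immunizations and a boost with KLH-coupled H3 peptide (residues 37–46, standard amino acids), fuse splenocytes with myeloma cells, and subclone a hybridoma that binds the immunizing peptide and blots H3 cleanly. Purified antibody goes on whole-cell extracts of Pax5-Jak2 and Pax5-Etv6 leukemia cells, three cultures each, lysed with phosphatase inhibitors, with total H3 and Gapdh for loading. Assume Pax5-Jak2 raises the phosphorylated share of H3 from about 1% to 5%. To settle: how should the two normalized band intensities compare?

The deciding detail is what the mouse sees. A peptide made of standard amino acids carries ordinary tyrosine at position 41, and your screen selects for binding to that same peptide and to bulk H3. Nothing selects for phosphate recognition, so you should get an antibody against unmodified H3.

If it ignores the phosphate, it sees 100% of H3 in both samples. If phosphorylation blocks binding completely, it sees 99% in Pax5-Etv6 and 95% in Pax5-Jak2, a ratio of 0.96. That 4% drop is well below typical blot variation of roughly 10–20%. The fivefold change exists only in the small pool you aren't specifically detecting, and phosphatase inhibitors preserve that pool without making it visible.

The two normalized bands should therefore look essentially equal, even though Pax5-Jak2 really has five times the phosphorylation. To see that difference, immunize with the phospho-Tyr41 peptide and keep clones that bind it but reject both the unmodified peptide and unrelated phosphotyrosine peptides. Selectivity matters because unmodified H3 is in roughly 20- to 100-fold excess: even 1% cross-reactivity would shrink fivefold to about threefold. Aim for around 1,000-fold discrimination, and confirm that phosphatase treatment removes the band.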